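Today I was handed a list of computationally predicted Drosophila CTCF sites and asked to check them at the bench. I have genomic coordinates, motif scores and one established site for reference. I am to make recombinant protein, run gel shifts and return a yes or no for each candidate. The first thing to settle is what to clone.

My instinct is to take just the eleven fingers, since they read the motif and should purify easily. But I owe people a trustworthy no, and that fragment can fail on sites the intact protein binds. Every blank lane would need repeating.

I will therefore make full-length GST-CTCF from the outset. It can be obtained active from E. coli. I need to see an undegraded product, nominally 120 kDa, and my first response to breakdown will be cooler induction.

I will label probes of 150–250 bp, begin at 0.2 µg protein in zinc-containing buffer with poly(dI-dC), and allow 15 minutes at room temperature before loading a chilled 3.5% native gel.

A yes requires a shift, with nothing in my GST-only and unrelated-DNA controls. A no requires the candidate to stay put over a range of full-length protein amounts that shift my reference.

The fingers might later help separate single from double occupancy at closely spaced motifs, but they get no veto. My report should also say that cellular occupancy remains untested.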